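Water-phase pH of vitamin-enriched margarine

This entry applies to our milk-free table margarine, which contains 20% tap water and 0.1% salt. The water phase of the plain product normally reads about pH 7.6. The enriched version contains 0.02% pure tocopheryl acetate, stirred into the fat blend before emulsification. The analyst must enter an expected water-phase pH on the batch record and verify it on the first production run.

Expect about pH 7.6, as for the plain product. Additives can upset such a prediction when they are water-soluble blends, such as green tea powders, whose unnamed portion may carry enough acid to overwhelm tap water. This additive is a single, pure, oil-soluble compound with no acidic group. Reasoning from the named ingredient is therefore sound, and the routine procedure applies.

1. Check the container against the recipe and record its lot number. This ties the result to the material that was actually used.

2. Calibrate the meter with pH 7 and pH 10 buffers at room temperature. These bracket the expected reading.

3. Measure the day's process water with the recipe's salt dissolved in it. The water supply sets the pH of this product, and so little salt has almost no effect. If the reading is normal, enter 7.6 as the expected value.

4. Take a sample of enriched margarine and a sample of plain margarine made with the same water. The plain sample will reveal any shift caused by the base recipe or by handling.

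5. Melt both in covered vessels at 80 °C until the layers separate. The electrode needs a continuous body of water, and covering limits evaporation.

6. Draw off each lower layer with a clean pipette, carrying over as little fat as possible. Fat coats the electrode and slows its response.

7. Cool both portions to room temperature and read them promptly. Temperature and exchange of carbon dioxide with the air both affect weakly buffered samples, so treat the two alike.

8. Record both values and accept the prediction if they agree within the method's usual repeatability. If they differ, clean the electrode and repeat the readings, then check the water and batching records, since this additive is not expected to move the pH.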